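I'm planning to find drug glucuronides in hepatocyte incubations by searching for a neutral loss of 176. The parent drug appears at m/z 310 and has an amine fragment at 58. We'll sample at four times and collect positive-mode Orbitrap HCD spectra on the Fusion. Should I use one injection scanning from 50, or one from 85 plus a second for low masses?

A neutral loss is read from the heavy end of a spectrum, while my marker sits at the light end. Stretching one acquisition to cover both may leave one poorly measured.

On this instrument it's the heavy end that can suffer, above about five times the first mass, probably from uneven transmission. A start of 50, harmless on a Q Exactive, puts that boundary around 250. A glucuronide at 486 should give 310, so my search could miss it and I'd underrate conjugation.

I favour two injections, with the main one starting at 85 and useful to about 425. Since labs disagree about the effect, I'll first compare absolute aglycone signal from a similarly sized glucuronide standard at 50, 70, 85 and 100, holding energy and filling steady. If raising the start restores it, I'll search for losses in the run from 85 and use the run from 50 only for small fragments.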